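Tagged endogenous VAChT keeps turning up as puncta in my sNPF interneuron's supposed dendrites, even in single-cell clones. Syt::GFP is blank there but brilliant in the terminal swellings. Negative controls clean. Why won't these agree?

My best bet is that both are right, because they mark different vesicles. In peptidergic neurons, Syt::GFP may mainly follow dense-core vesicles, while VAChT marks small clear ones. Your dendrites could therefore have cholinergic outputs that it misses, however bright the terminals. Alternatively, the VAChT puncta are transport packets or endosomes, or belong to neighboring cells if the tag isn't restricted to your clone.

1. Check that the puncta lie inside the membrane label in single optical sections.
2. Stain for GFP and reimage the dendrites, letting the terminals saturate. Faint Syt::GFP may appear.
3. The reporter's bias isn't certain, so compare nSyb::GFP with sNPF staining. Dendritic nSyb::GFP without peptide suggests clear vesicles.
4. Add a cell-specific active zone marker, ideally endogenous Brp using STaR. Adjacent Brp supports release sites, while overlap with Rab7 suggests endosomes.

If it remains ambiguous, look for dendritic T-bars or clear vesicles clustered opposite postsynaptic densities in the matching connectome neuron.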